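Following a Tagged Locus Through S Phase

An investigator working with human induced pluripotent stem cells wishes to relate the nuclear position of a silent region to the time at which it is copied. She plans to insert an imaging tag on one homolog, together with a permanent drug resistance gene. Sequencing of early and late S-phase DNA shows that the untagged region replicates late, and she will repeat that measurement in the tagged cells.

The resistance gene should be a short, terminated transcript driven by the human PGK promoter. Mouse PGK, although commonly considered harmless, can advance a late domain in mouse embryonic stem cells, probably through transcriptional elongation. Human PGK rarely disturbs timing in those cells, but it too can do so when driving a long gene. Confirm the promoter's species by sequence and point it away from long genes. Because this distinction rests on one mouse locus, check it in human cells by comparing a marker-only insertion with the unedited parent.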